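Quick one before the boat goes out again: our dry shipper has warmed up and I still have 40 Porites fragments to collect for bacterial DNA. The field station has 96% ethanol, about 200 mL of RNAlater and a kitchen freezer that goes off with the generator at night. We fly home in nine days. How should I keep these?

Use the RNAlater, with small fragments, and put a duplicate of each in ethanol. Both preserve bacterial DNA well enough for nine days without freezing, but RNAlater is easier to fly with.

You have 5 mL per sample, so take pieces about 1 cm across and trim off excess skeleton, aiming for at least five volumes of liquid to one of coral. Drain off the seawater and submerge them straight away on the boat, changing gloves and cleaning tools between colonies. Give the ethanol pieces ten volumes, and replace it after 24 hours, since water from the coral dilutes it. If the ethanol is denatured, treat these strictly as backups.

Keep everything in a fridge or a shaded cool box, using the freezer to make ice packs so that the samples avoid nightly thawing. Crystals in cold RNAlater are harmless. Label in pencil, save a blank of each preservative, and freeze at -20 or -80 °C once home.

If there are samples in the shipper, move them into preservative now, using ethanol if RNAlater is short. Record how warm they got and which preservative each received, as both can affect community profiles.

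Ethanol is restricted on aircraft, so ask the airline now, or drain those tubes just before travel and refill on arrival. Check that your CITES paperwork covers the duplicates.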